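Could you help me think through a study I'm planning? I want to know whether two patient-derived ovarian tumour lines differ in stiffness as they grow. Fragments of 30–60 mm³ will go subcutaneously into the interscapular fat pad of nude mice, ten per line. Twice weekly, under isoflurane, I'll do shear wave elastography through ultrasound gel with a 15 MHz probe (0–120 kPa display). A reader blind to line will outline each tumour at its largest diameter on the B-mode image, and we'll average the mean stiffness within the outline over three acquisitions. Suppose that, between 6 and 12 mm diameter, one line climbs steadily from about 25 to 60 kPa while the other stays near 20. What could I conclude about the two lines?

You could conclude that the lines differ in how their stiffness changes with growth at this site. One stiffens roughly 2.4-fold between 6 and 12 mm, while the other stays soft, leaving a threefold difference at the larger size.

Small tumours can read differently from large ones because shear waves are affected by boundaries and surrounding tissue. However, you are comparing the lines over the same diameters, in the same location and with the same probe, so a purely geometric effect should appear in both. The flat line argues strongly against that explanation. Light, consistent probe contact through gel is also unlikely to create a steady 35 kPa rise in just one group. Your values sit comfortably within the display range, and blinded outlining protects the comparison.

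Analyse stiffness against diameter with a mixed model, treating the mouse as the experimental unit, and report the line-by-diameter interaction with its confidence interval. Histology at harvest can then address the cause, with collagen-rich stroma the leading candidate.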